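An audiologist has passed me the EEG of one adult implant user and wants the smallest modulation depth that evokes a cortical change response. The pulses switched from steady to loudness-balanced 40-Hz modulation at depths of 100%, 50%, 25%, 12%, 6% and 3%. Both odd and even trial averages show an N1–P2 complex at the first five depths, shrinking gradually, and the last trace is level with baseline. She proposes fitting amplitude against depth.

A fit like this misleads when the change response disappears just below full depth, as it often does with implants, leaving too few points and hiding encoding that a steady-state analysis could reveal. Here it replicates at five depths, down to 6%, so the curve is well supported. I will measure N1–P2 in fixed windows, fit its growth as she proposes, and find where it meets the noise floor. I will bootstrap trials for an interval, check the estimate against the 3–6% bracket, and label it a change-response threshold.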